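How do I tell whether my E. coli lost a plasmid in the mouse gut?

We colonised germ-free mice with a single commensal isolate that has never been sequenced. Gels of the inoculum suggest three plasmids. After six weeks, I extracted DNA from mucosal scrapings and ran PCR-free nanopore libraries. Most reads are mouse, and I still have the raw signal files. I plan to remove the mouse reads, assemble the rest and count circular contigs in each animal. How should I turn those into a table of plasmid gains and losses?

Change what goes into the assembler before you count anything. Your unmapped reads will include mouse repeats and probably poor reads. Repeats can assemble into circles that resemble newly gained plasmids, while real plasmids can disappear into tangled contigs.

Select reads with positive evidence of bacterial origin. E. coli's Dam enzyme makes 6-methyladenine (6mA) at its recognition sites, and mice lack Dam. Your unamplified DNA retains this mark, which can be called without a bacterial reference. Dcm cytosine calls are less dependable without reference correction.

1. Basecall again with a 6mA model matching your flow cell. Keep the MM and ML tags, which FASTQ conversion usually drops.
2. Align to the most complete mouse genome available, including mitochondria. Save the mouse reads as negative controls.
3. Find Dam sites in each read's own sequence, expecting about one per 256 bases.
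4. Count probabilities above 0.8 as methylated and below 0.2 as unmethylated, ignoring the rest. Each read's score is methylated / (methylated + unmethylated).
5. Plot mouse and unmapped scores. Cut in the valley below the methylated peak, where almost no mouse reads pass. Start with at least three called sites and a score of at least 0.5.
6. Divide selected bases by expected genome size to estimate depth. Subsample only now, if needed, and assemble.
7. Check for a simple graph and the dam gene. Every plasmid in your table should carry Dam methylation and have no match to mouse repeats.
8. Before recording a loss, search the rejected reads and run PCR, because short or site-poor plasmids can fail the filter.

This requires a Dam-positive isolate and will not remove a second Dam-positive species. The thresholds are unvalidated, and the evidence is limited to one strain with older pores and an incomplete human reference. Check the benefit in your mice by also assembling all unmapped reads and a random subset matching your selection in size.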